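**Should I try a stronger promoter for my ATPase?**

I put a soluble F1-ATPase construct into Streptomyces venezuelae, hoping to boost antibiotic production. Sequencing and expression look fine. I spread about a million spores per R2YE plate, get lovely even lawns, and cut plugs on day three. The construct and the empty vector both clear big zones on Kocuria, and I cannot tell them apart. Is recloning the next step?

Try far fewer spores first. Heavy plating can induce antibiotics on its own, probably because the lawn runs out of food. Your empty-vector strain may thus already be in the state that the ATPase is meant to create.

Dilute both stocks to 10⁴ viable spores per mL and spread 100 µL, giving **about 10³ per plate**. Resist adding more to get quick coverage. Use 20 mL of R2YE per 9 cm dish with no added phosphate, since extra phosphate can repress both strains. Grow at 28 °C and cut plugs from similarly covered areas at 48, 72 and 96 hours. Weigh dried mycelium from parallel cellophane cultures too, because extra growth could enlarge a zone.

The evidence is slim and experience differs among labs, so run 10⁴ and 10⁵ spores alongside. Pick a density and time that give reliable growth with small control zones, then repeat independently.

Before giving up on this construct, run mycelium and agar extracts on the same LC-MS. Indistinguishable zones can hide tenfold or larger differences in individual compounds.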